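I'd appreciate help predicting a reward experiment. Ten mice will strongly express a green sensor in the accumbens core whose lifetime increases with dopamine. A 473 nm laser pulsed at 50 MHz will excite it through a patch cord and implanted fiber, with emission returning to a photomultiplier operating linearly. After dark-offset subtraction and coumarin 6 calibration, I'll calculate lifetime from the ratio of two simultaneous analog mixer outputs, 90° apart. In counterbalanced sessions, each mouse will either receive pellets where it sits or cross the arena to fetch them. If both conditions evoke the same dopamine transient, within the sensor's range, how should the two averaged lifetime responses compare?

Your two mixer outputs are proportional to the same fluorescence amplitude, multiplied by the sine and cosine of the phase delay. Their ratio therefore removes brightness. This approach is best established on stationary dye solutions, like your coumarin standard, where it relies on one dominant emitter, a linear detector and a fixed optical delay. It is worth checking whether a running mouse still offers those.

Fetching will bend the cord and alter blood flow, changing how much light returns. Because both outputs are measured simultaneously, with linear detection and dark offsets removed, these changes scale them together and cancel. Unlike a cuvette, though, your preparation also contains fiber and tissue autofluorescence, which dark subtraction leaves behind. If blood dims the sensor relative to that background, the phase shifts. As a rough estimate, a 2% background differing in lifetime by 1 to 2 ns, combined with a 5% dimming of the sensor, gives an error of 1 to 2 ps. Rivaling a reward response of tens of picoseconds or more would take much greater background and dimming, which is unlikely with strong expression. The sensor's own mixture of bound and unbound states makes the result an apparent lifetime, but the same transient gives the same mixture in both conditions.

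The fixed delay is the other assumption, since bending can redistribute light among fiber modes with different transit times. However, ordinary flexing of a few meters of cord changes the mean delay very little, roughly picoseconds, and the changing cord positions will partly average out across trials.

The two averaged lifetime responses should therefore essentially overlap in amplitude and time course, even if the raw intensity traces look different during fetching. Align them to the same event, such as pellet retrieval, so that variable travel time does not delay or smear the fetching average.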